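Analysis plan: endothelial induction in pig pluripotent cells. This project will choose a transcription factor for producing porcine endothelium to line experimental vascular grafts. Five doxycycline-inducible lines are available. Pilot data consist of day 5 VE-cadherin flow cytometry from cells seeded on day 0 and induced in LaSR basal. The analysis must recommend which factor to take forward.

Pilot scores will not eliminate candidates, since handling and medium can conceal activity. In human cells, sparse replating can lift SOX17 from almost no conversion to approaching half, while plain DMEM/F12 can roughly triple ETV2's score. Whether pig cells behave similarly must be checked directly.

We will cross three induction media (LaSR basal, mTeSR and plain DMEM/F12) with two treatments: no passage, or day 2 replating at about 18,000 cells/cm². Doxycycline exposure and added growth factors will stay fixed. Our recommendation will use each factor's best condition, provided its higher percentage also means more converted cells.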